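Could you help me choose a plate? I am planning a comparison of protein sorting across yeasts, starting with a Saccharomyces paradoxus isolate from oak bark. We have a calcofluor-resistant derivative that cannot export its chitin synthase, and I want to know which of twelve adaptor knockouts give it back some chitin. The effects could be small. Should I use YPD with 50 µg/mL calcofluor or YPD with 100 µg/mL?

I would rely on neither alone. In export-blocked S. cerevisiae, the lower dose can leave a partial suppressor looking fully resistant. There is also limited evidence that the higher dose can inhibit a mutant that has gained no chitin. Treat both as possibilities in your species.

The first thing to try is synthetic complete (SC) medium with 50 µg/mL, next to YPD. It can expose weak suppressors in S. cerevisiae, for reasons that remain unsettled. To keep the dye dissolved, make 10% of the final volume 0.7 M KH2PO4, pH 7.0.

Because the best conditions may not transfer, spot wild type, the parent and a known weak suppressor on YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. Look for the lowest dose that distinguishes suppressor from parent, even partially. If you lack such a control, measuring chitin in your knockouts may supply one.

With only twelve strains, run both media at all three doses, and measure chitin against the parent before claiming any difference between species.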